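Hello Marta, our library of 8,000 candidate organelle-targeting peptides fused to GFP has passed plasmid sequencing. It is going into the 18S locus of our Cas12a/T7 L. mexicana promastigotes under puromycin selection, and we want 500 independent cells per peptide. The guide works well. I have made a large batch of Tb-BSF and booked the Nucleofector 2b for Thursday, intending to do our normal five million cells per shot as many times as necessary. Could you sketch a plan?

Order the Lonza Basic Parasite Nucleofector kit first. Your four million transfectants would take over a thousand normal shots. With Cas12a cutting, the kit reaches about 1%, roughly twenty times Tb-BSF, and each cuvette takes 10⁸ cells. You therefore need 8,000 × 500 ÷ (10⁸ × 0.01) = four cuvettes. Get eight.

Per cuvette, heat-sterilize 10 µg of linearized donor plus 10 µg of crRNA template in 20 µL of water. Wash 10⁸ cells once in Tb-BSF, suspend them in 100 µL of kit reagent, and add the DNA. Pulse once on X-001, using the kit cuvette. Transfer to 20–50 mL of medium, maintain Cas12a selection, and add 40 µg/mL puromycin after six hours. Passage at 10⁷/mL, keeping over four million viable transfectants.

Few laboratories have confirmed this rate, so begin with one pilot cuvette. Plate limiting dilutions before growth; efficiency is −ln(empty-well fraction) divided by cells plated per well. Resize the run accordingly, measure again on the final pool, and check its sequence counts against your plasmids.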